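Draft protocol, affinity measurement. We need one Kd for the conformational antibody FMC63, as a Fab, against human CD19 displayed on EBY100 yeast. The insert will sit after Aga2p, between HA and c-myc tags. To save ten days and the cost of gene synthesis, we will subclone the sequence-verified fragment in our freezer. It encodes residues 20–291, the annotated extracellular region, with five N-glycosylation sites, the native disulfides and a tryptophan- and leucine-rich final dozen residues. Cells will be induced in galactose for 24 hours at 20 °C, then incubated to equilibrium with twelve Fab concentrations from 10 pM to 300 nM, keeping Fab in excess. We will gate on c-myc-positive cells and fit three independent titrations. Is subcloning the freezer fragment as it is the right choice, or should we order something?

The titration itself looks sound. Fab avoids avidity, excess ligand prevents depletion, and the range comfortably brackets a Kd in the low nanomolar region. What we need to decide is whether this fragment will give us folded antigen.

Yeast can form disulfides, and induction at 20 °C favours folding. Its glycans differ from human ones, but removing the five sites could cost stability and would change the antigen, so I wouldn't order that change on speculation. Sequence verification doesn't settle folding, and neither does our gate, because c-myc reports a complete chain. A modest misfolded fraction would mainly lower the plateau without shifting Kd, but a large one could leave us nothing to fit.

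That brings us to the boundary. If we cut too early, we damage the fold or lose a disulfide partner. If we extend too far, we include sequence that normally lies against the membrane. An extracellular annotation tells us where the predicted membrane helix starts, which need not be where the folded domain ends. Our last dozen residues, rich in tryptophan and leucine, look like such a membrane-adjacent segment. Exposed in an Aga2p fusion, they could promote aggregation or retention in the ER, and they are unlikely to be needed for the epitope. We are probably on the long side, although that doesn't mean the fragment will fail.

Fortunately, shortening it needs no gene synthesis, since we already have the template. We should order primers and subclone residues 20 to 279, carrying the unmodified fragment alongside. Before the three titrations, we should stain both with 300 nM Fab against an unrelated displayed protein, and proceed with the shorter one if it binds clearly. I'm fairly confident this is the better start, though less sure that trimming alone will make CD19 fold well in yeast.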